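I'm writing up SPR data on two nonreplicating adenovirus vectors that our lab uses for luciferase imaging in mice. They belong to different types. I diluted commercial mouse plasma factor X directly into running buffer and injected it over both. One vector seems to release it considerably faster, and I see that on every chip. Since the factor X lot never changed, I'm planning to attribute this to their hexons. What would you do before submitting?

I would repeat the comparison after inactivating any factor Xa in your stock. Traces of this protease can accompany plasma factor X, and their interference depends on adenovirus type. An unchanged lot could reproduce the same artifact on every chip.

Split a thawed vial in two. Give one half GGACK, a covalent active-site inhibitor, at a final 125 µM, and give the other half solvent alone. Keep both on ice for 30 minutes. Dialyze them in separate beakers at 4°C against 10 mM HEPES (pH 7.4), 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂. Measure their concentrations again, and check the inhibited half with a chromogenic Xa substrate.

Run each half over its own fresh surfaces of both vectors. If Xa cuts capsids, which is plausible but unproven, your old chips may be permanently altered. The warning comes without comparative data, so this control is how you'll learn the size and direction of any error.

Report the inhibited results. If the difference survives, you still need hexon-specific controls before assigning it to hexon.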